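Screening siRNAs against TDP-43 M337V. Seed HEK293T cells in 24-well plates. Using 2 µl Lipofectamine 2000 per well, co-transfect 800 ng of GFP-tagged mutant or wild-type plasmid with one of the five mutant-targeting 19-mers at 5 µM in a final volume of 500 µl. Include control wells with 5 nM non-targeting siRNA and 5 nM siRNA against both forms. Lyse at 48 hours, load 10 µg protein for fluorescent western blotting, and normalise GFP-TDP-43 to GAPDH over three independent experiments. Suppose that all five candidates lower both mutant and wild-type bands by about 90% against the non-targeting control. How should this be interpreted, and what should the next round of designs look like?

Let's ask what the band measures. GFP-TDP-43 depends on how much plasmid entered the cells as well as how much message survived. GAPDH corrects for loading, but tells us nothing about delivery.

Now we compare the wells. The candidates are at 5 µM and the controls at 5 nM, a thousandfold difference. In 500 µl, 5 µM is 2.5 nmol, or roughly 33 µg of duplex, against about 33 ng in the controls. Our 2 µl of Lipofectamine is suited to about 1 µg of nucleic acid. The candidate wells thus contain roughly forty times more siRNA than plasmid, overwhelming the cationic lipid and preventing normal complex formation.

What would we see if the candidates silenced nothing? Plasmid delivery would probably collapse, and both mutant and wild-type bands would fall for all five sequences, while both controls behaved perfectly. That matches the proposed result. True silencing of both alleles is also possible, because a single mismatch is often tolerated at high doses, and toxicity could contribute. We cannot separate these here, although endogenous TDP-43 offers a clue: if it is unchanged while tagged wild-type disappears, failed delivery is favored.

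So the 90% reduction establishes neither potency nor a lack of allele selectivity, and most likely reflects lost plasmid delivery. We should first check whether 5 µM is a typo or a stock concentration. If it was really used, the next round should be the same five sequences at 5 nM, with a titration from about 0.05 to 50 nM, matched non-targeting controls and a co-transfected untargeted reporter. Non-targeting siRNA at 5 µM would test the artifact directly. Only if wild-type still falls at low doses should we redesign, placing the discriminating base centrally or near guide position 16 and trying a second deliberate mismatch.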